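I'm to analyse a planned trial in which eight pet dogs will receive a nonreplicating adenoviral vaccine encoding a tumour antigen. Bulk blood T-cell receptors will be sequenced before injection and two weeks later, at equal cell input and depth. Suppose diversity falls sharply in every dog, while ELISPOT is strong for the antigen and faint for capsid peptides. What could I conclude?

Most people would ask about uneven sampling, but equal input and depth take care of that. What bothers me is that the antigen and its means of delivery arrive together, and the baseline has neither. Getting something into a body has consequences, which are easily booked to the thing delivered. In jellyfish embryos, a badly seated graft can reorient distant cells, probably through strain or altered adhesion, whether or not the gene under test was knocked down in it.

My graft is the particle preparation. If it expands clones itself, I'd exaggerate the tumour antigen's effect. Faint capsid spots wouldn't clear it, since ELISPOT sees one cytokine and selected peptides, whereas diversity registers every expansion.

In mice, empty lentiviral vector can reduce diversity about tenfold, much like vaccine, despite equally lopsided ELISPOT results. That evidence is slim, and for dogs and adenovirus it gives me only a suspicion.

As planned, I could write that diversity fell after immunisation, with antigen and vector contributions unresolved, and cite ELISPOT separately as showing an antigen response. To say more, I need sequences from dogs given empty vector of matching production, dose, route and schedule. I'd compare per-dog log changes in diversity, along with clones above 1% and V/J usage, which may discriminate better.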